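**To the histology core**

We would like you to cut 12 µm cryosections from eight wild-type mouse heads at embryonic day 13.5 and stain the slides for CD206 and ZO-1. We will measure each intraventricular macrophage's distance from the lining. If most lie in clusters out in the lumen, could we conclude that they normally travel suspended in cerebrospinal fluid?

**Reply**

You would be inferring an original position from an unenclosed object's position after processing. Weak attachments can give way in new solutions. Enzymes bound to zeolite by a peptide, if too lightly crosslinked, turn up in a releasing solution although they began on the particles.

Your luminal clusters could likewise have begun on the lining. Most of these macrophages adhere in life, so you would be describing a suspension that we had made.

Slide-mounted cryosections detach these cells and pile them on the glass. Please send brains with unopened ventricles instead. We will embed them in agarose, cut 500 µm vibratome slices and re-embed each before staining, which closely preserves density and position. Measure your distances well below the cut faces.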